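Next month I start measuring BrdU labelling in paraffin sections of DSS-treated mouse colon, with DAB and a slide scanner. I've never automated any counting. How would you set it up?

I'd use QuPath, which is free and needs no programming to start, and measure the percentage of BrdU-positive epithelial nuclei in crypts you outline by hand. DSS brings in proliferating immune cells, so whole-section counts would mislead.

1. Standardise the labelling, typically 50 to 100 mg/kg intraperitoneally two hours before culling, at the same time of day. Fix Swiss rolls for about 24 hours and cut at 4 µm.
2. Pilot the staining, including a mouse given no BrdU. Acid denaturation can weaken haematoxylin, so check that negative nuclei remain clear, and try citrate heat retrieval if they don't. A rat primary with a mouse-adsorbed secondary reduces background in inflamed tissue.
3. Mix treatment groups across staining runs, include a common control block, and scan at 20x with fixed settings.
4. Create a project, choose the H-DAB image type and estimate stain vectors on a representative area.
5. Working blind, outline 20 to 30 full-length crypts per mouse at regular intervals in the same region, usually distal colon. Record ulcerated length separately, since those areas have no crypts to score.
6. Run Positive cell detection on optical density sum, starting with 0.5 µm pixels, a sigma of 1.5 µm and a mean nuclear DAB threshold of about 0.2. Tune on both healthy and badly inflamed tissue.
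7. Hand count about 30 crypts across the groups. Aim for agreement within roughly five percentage points, without a bias that differs between groups.
8. Freeze the settings, turn the command history into a script and run the project, checking every overlay.

Report positive cells per crypt alongside the percentage, because regenerating crypts lengthen, and treat each mouse as one replicate.

If crowded nuclei keep merging, try the StarDist extension. If outlining becomes too slow, train an epithelium classifier. For a small study, clicking cells with the counting tool is a sound fallback. Practise on spare sections now, while you can still change the staining.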